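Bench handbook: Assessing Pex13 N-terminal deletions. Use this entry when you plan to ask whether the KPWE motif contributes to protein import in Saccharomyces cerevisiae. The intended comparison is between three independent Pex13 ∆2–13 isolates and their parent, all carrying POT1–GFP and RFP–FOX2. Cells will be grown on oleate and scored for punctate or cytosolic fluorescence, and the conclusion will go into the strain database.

1. Prepare every strain for a roughly tenfold Pex7 reduction by inserting a tetracycline-responsive riboswitch just ahead of the PEX7 start codon. This step matters most: the deletion looks normal at native Pex7 but has a marked PTS2 defect at the lower level, which the parent tolerates.

2. Induce for 16 hours at 30 °C in 1% yeast extract, 2% peptone, 2% glycerol, 0.1% oleic acid and 0.25% Tween 40, adding 250 µM tetracycline to deplete Pex7. Keep native-level cultures for reference.

3. Photograph all cultures in one session. RFP–FOX2 should stay punctate, which rules out general import failure.

4. Blot the imaged cultures for Pex7 bearing a single C-terminal FLAG tag, since uneven depletion would spoil the comparison.

5. Compare Pex7 in the 20,000g pellet of cleared lysate with total Pex7 at native expression. The mutant accumulates it there even while import looks healthy.

6. If POT1–GFP alone is mislocalized, and only in depleted mutants, enter "motif required when Pex7 is limiting" in the database.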